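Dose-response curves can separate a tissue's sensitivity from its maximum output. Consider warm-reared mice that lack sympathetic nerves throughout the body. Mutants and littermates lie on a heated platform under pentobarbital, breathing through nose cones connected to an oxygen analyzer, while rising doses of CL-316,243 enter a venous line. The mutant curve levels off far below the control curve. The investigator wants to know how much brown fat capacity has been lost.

Possibly none has been lost. The plateau may reflect oxygen delivery, because pentobarbital depresses circulation and breathing, and these mutants probably cannot compensate. That explanation remains untested, so check the deficit in conscious animals. Acclimate them in metabolic cages at 33 °C for about 90 minutes, inject saline to gauge handling, and let expenditure settle. Then give CL (1 mg/kg subcutaneously) and compare sustained rises above baseline over roughly 40–180 minutes. Blame brown fat only if respirometry of freshly digested tissue, depot mass, or thermogenic protein levels also show a defect.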